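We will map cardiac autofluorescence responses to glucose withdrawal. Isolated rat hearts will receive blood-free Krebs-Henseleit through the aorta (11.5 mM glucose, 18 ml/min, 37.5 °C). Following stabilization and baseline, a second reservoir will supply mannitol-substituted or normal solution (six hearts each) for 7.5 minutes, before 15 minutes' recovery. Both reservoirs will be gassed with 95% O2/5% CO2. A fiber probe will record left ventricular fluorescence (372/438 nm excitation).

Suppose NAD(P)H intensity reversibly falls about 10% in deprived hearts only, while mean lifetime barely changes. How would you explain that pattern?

The natural reading is that glucose withdrawal slows NADH production while the beating heart keeps oxidizing it to nonfluorescent NAD+. Intensity tracks the amount of reduced cofactor, whereas lifetime mainly reflects its free and protein-bound proportions, which can remain similar.

A change in oxygenation on switching reservoirs could also shift fluorescence. However, both groups undergo the switch with the same gas, flow and temperature, and the controls show no fall. Poorer oxygen delivery would also raise NADH, and replacing glucose with mannitol has essentially no effect on oxygen solubility.

The metabolic explanation holds: substrate shortage modestly oxidizes the NAD(P)H pool with little change in binding, and restoring glucose reverses it.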